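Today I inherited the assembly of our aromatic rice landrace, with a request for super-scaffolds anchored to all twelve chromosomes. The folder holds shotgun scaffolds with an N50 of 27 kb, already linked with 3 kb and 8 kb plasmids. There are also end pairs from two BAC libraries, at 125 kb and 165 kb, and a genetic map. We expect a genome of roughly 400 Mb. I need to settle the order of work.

Dividing insert size by scaffold length gives me roughly five and six. A BAC pair will therefore hop over several scaffolds. Those skipped can form their own chains, each recording the others' sequence as empty gaps, so the same stretch gets counted repeatedly. Having plenty of ends does not shorten the hop.

I need middle-distance links before anything else, and a public draft of a closely related rice can provide them without sequencing. It may be in many pieces, provided it is collinear and was assembled independently, because its breaks will seldom coincide with ours.

I will align the two, set the identity cutoff from single-copy divergence, and chain good hits into unique anchors. Where these put our scaffolds side by side on one of theirs, with at least two supporting observations, I will join them. Only the layout transfers. Copying bases would erase our landrace's polymorphisms.

The 125 kb library follows, then the 165 kb library, then the map. A span far beyond 400 Mb would suggest interleaving. I must also inspect marker order, since the borrowed layout could conceal a real inversion.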